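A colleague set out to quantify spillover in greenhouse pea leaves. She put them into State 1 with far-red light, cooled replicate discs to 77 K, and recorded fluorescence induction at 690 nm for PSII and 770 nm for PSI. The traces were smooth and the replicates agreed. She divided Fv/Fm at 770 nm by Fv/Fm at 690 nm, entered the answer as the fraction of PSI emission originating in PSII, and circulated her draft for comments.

The division is valid only if PSII emits nothing at 770 nm, and agreement among replicates cannot test that. In frozen leaves, PSII emission fades more slowly than the PSI band, so its relative contribution grows again past roughly 750 nm. Even at 760 nm it may supply a tenth to a fifth of Fm. Her answer is therefore probably too high.

The essential revision is a wavelength series. She should collect an Fm spectrum and, on new matched discs, R = Fv/Fm at 690 nm and at 10 nm intervals between 730 and 780 nm. The PSI channel belongs at the bottom of the dip in R.

Next she should fit that dip by least squares to R = γR690 + (1 − γ)RI, with PSII share γ = (a + bλ)/Fm(λ) and a, b and RI free. An acceptable fit follows the dip, puts RI under all observed R values, and keeps γ within zero to R/R690.

The draft should report S = (R/R690 − γ)/(1 − γ) at the minimum. Because γ is only inferred, she should also try a gently curved tail and tabulate S for γ between 0 and 0.20.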